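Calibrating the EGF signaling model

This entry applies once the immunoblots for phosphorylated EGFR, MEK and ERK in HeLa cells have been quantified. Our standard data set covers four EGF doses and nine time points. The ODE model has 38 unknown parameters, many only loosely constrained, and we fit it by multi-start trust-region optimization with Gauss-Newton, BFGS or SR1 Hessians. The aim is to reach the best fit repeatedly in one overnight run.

Solve each trust-region subproblem in the plane of the gradient and Newton directions. Solving it in full looks free beside integration, but usually lowers successes per gradient evaluation, probably through greater exposure to Hessian errors.

1. Scale gradient g and approximation B to respect the bounds: ĝ = Dg and H = DBD + diag(|g|). Here D = diag(√v), and v holds each parameter's distance to its downhill bound.
2. Compute −H⁺ĝ by SVD, which tolerates singularity. If H is indefinite beyond roundoff, that direction may climb, so substitute the most negative eigenvalue's eigenvector.
3. Orthonormalize this direction and ĝ into Q, discarding one if parallel, to define the plane.
4. Minimize ĝᵀQq + ½qᵀQᵀHQq for ‖q‖ ≤ Δ, the trust radius. Step by DQq.
5. To stay feasible, replace a bound-crossing step with the best-predicted truncated, reflected or constrained gradient step. Reject predicted increases.
6. Because results elsewhere are mixed, try both solvers on shared starts. Compare successes (within two negative log-likelihood units of the pooled best) and successes per gradient evaluation. Change the default only for a clear win.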